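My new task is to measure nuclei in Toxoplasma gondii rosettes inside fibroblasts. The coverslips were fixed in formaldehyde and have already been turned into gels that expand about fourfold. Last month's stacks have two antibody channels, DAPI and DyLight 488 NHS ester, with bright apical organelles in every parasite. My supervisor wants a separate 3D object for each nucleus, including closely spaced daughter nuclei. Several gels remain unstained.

These images arise when the ester attaches to amines in the gel, so in plain PBS the protein-dense structures dominate. That probably explains last month's bright organelles, which give me little help with nuclear edges.

In malaria-infected red cells, adding 3% BSA to the dye bath shifts the pattern towards host, parasite and nuclear membranes, although albumin looks like a mere competitor. Nobody knows why, the evidence is slim, and Toxoplasma may behave differently. I must test it.

I will take two pieces of one blocked gel and give each DAPI and 10 µg/mL ester for 2.5 hours, one in 3% BSA/PBS and one in PBS only. Blocking by itself should not create the outlines. After washing and re-expansion, I will collect slices 0.2–0.3 µm apart, labelled by diluent.

If BSA gives a distinct border around each nucleus, subtracting that channel from DAPI should help pull neighbours apart. I can then make surfaces by automatic thresholding and compare them with raw DAPI for false joins, false splits and lost interiors.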